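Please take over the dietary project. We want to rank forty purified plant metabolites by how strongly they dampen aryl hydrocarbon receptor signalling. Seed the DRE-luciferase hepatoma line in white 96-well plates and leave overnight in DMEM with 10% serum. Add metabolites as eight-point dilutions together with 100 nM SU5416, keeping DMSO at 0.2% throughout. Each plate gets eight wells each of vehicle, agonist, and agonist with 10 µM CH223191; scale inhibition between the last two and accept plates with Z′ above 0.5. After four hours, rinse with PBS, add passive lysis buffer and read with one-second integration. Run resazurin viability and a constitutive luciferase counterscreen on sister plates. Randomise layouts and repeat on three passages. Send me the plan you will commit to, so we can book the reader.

Plant metabolites can dim a reporter without touching the receptor, so we should consider that first. Some inhibit luciferase, absorb light or harm cells, but the constitutive counterscreen, rinse and viability plates address those routes. Serum binding may shift potencies, although that is a fair part of a ranking in this medium. SU5416 also inhibits kinases, but 100 nM for four hours leaves limited scope for growth effects, and the short exposure reduces complications from metabolism. With luciferin supplied at reading as usual, the detection is sound.

Now let's look at what defines complete inhibition. CH223191 earned its place as a control by blocking dioxin, and its antagonism depends on the ligand. It works well against halogenated aromatic hydrocarbons but can be much weaker against other structural classes. SU5416 is a potent, non-halogenated indolinone, so we cannot assume that 10 µM will bring its signal down to baseline. It may do so, since results with this pair differ between labs, but our whole scale currently rests on that assumption.

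Suppose it removes only 40% of the induced signal. A metabolite removing the same amount would score 100%, and a better one would go off the scale. Simple rescaling preserves the order within a plate, but curve fits capped at 100% would distort potencies, and a variable block would add noise between plates. Z′ does not settle this, because tight wells can pass despite partial blockade, while weak blockade could make us reject perfectly responsive plates. Fortunately, the vehicle wells already tell us where the uninduced signal lies.

I will commit to the plan with one change: we calculate both inhibition and Z′ between the agonist and vehicle wells, keeping CH223191 as a comparator. I am unsure how completely it will block SU5416 in this line, but confident that this change removes the risk of a false floor without extra wells. Please book the reader for the three passages, and we will report the ranking as inhibition of SU5416-driven signalling.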